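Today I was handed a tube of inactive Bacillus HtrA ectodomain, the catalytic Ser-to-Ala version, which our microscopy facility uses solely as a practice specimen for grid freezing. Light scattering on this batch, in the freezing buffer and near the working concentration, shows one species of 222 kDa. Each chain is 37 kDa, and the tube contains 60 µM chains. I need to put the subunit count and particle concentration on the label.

Would the mutation matter? It would if I were claiming a resting state for the natural enzyme, since losing that serine can change how HtrA assembles, and I would then need wild-type protein. This label only describes a practice specimen, though, and the measurement was made on the very material people will freeze. Ordinary arithmetic will do. Dividing 222 by 37 gives six chains per particle, and dividing 60 µM by six gives 10 µM. I will write "Ser-to-Ala variant, hexamer, 10 µM particles" and add the batch and date.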